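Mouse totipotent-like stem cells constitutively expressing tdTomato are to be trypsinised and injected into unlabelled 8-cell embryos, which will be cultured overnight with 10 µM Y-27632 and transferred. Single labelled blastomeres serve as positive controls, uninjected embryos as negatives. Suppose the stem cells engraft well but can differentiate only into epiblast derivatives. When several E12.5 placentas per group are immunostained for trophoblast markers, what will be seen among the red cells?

Let's begin with where chimera scoring works most easily: fetal tissues, where cells have distinct boundaries and a label belongs to one lineage. The placenta is less tidy. Its fetal endothelium and mesenchyme come from epiblast through the allantois, so our cells can populate it without making trophoblast.

In the labyrinth, those vessels lie against very thin trophoblast layers, so we may see overlapping colours along their edges. Thin confocal sections should assign the red cell bodies to the vessel side, especially alongside a nuclear trophoblast marker.

Could fusion give us true double positives? Trophoblast does form syncytia, but it fuses with other trophoblast, and a basement membrane separates it from fetal vessels. Convincing labelled patches would need frequent fusion or an early hybrid that expanded, and both are unlikely.

So we expect red endothelial and mesenchymal cells in the labyrinth and chorionic plate that are negative for trophoblast markers, surrounded by marker-positive, unlabelled host trophoblast. CD31 should identify the red vessels. Spongiotrophoblast and giant cells should be unlabelled. Blastomere controls should show true red, marker-positive trophoblast, while uninjected placentas show only background.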